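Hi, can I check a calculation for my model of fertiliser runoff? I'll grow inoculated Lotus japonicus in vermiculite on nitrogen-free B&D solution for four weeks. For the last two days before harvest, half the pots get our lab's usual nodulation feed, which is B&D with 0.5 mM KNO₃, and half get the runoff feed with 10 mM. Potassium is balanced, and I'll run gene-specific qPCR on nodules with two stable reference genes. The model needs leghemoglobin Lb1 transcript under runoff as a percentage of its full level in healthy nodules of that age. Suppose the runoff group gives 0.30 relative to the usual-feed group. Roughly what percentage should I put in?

A qPCR ratio tells you how one group compares with another, so 0.30 means 30% of the usual-feed level. Balanced potassium removes one competing explanation, gene-specific primers separate Lb1 from its relatives, and stable references handle differences in RNA input. Two days is also long enough for a transcript to fall substantially. What remains is whether the usual-feed plants still express Lb1 at its full level.

It is tempting to assume so, because 0.5 mM nitrate permits good nodulation. However, your plants will have seen no nitrate for four weeks, so both groups receive a new signal. Nitrate sensing and high-affinity uptake operate below 0.5 mM, and gene expression can respond within hours. A twentyfold smaller dose therefore need not have a twentyfold smaller effect.

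Could that little nitrate simply run out? A 100 mL watering supplies 50 micromoles. A small plant of perhaps 50 mg dry weight contains about 100 micromoles of nitrogen and might add ten each day. Even shared among a few plants, the feed could meet much of their demand for both days. Lb1 could therefore decline while the nodules still look pink, because the protein outlasts its message.

Your percentage is really 30 multiplied by the fraction of full expression that the usual-feed group retains. If that were 0.7, purely as an illustration, you would need 21%. Your two groups cannot reveal that fraction.

Treat 30% as a provisional upper estimate, since the true figure may be lower. Keep an extra set of pots on nitrogen-free B&D, potassium balanced and harvested at the same time, and enter 100 times the ratio of runoff to that group. Suppression by the usual feed is a credible risk, though I cannot tell you its size.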